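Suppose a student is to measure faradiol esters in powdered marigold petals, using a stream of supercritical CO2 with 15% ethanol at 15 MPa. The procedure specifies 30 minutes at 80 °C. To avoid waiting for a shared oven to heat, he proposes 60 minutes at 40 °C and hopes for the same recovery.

**1. What is wrong with the usual practice of running longer when cooler?** It assumes that only speed changes. Cooling lowers the plateau for these esters, and doubling the time adds only about a tenth.

**2. How should he check, given that labs' results differ?** He should assay timed fractions for an hour at each temperature, using calibrated chromatography, and plot cumulative yields. A cool curve that keeps rising would warrant weighing its late yield against time and solvent.

**3. What should he expect and do?** He should expect the cool curve to flatten lower, and then keep 80 °C.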